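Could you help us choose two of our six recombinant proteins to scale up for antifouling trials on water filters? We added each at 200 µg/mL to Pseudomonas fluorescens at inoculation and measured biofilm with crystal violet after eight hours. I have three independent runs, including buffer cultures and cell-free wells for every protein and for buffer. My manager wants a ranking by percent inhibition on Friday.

What stands out is the generous protein dose on a young, probably thin biofilm. Staining caused by protein alone could rival your culture signal, yet be much weaker when bacteria are present. Subtracting each candidate's cell-free wells could therefore put your strongest dye retainer first, even if it inhibits nothing.

1. Average replicates within each run and plot the raw values for protein cultures (Cp), buffer cultures (Cb), cell-free protein (Sp) and cell-free buffer (Sb). Proceed only if Cb is clearly above Sb.
2. Use Sb as the blank throughout. Rank by percent inhibition, 100 × (Cb − Cp)/(Cb − Sb), and test D = Cp − Cb across runs.
3. List I = Sp − Sb beside each candidate. How often proteins interfere is unknown, so inspect all six. Sp clearly above Cp rules out an additive background, but a lower Sp does not establish one.
4. Bracket each effect between D − I and D, assuming that anywhere from none to all of the interference persists. Allow for sampling error too.

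Favour candidates with clearly negative D, which extra dye cannot explain. Where overlapping brackets could change your selection, count viable attached cells before scaling up.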